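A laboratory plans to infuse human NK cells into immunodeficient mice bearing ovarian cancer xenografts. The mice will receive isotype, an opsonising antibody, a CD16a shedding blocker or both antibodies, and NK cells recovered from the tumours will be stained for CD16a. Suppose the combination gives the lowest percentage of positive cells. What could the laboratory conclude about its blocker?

Begin with the receptor balance on one cell:

Change in surface CD16a = supply from synthesis − internalisation − cleavage.

A sample's staining also depends on which cells it contains. One measurement cannot separate these contributions, so low staining does not establish continued cleavage.

Nor need tissues agree. In Fcγ receptor-humanised mice with subcutaneous tumours, an active blocker can preserve blood NK CD16a while the combination lowers tumour CD16a and inhibits growth. For transferred human cells, this is a risk that needs checking.

The laboratory therefore needs a compartment with a demonstrable loss to prevent. It should stain blood alongside tumours with a non-competing CD16 clone. Let I, A and C be the percentages of blood NK cells that are positive after isotype, opsonising antibody and combination. Then:

Loss = I − A.

Rescue = C − A.

Rescue is interpretable only if the loss is clearly positive. In that case, rescue approaching the loss indicates systemic activity, though it does not prove blocked cleavage. Without a loss, the laboratory should test CD16a release in culture. Either way, it should not reject the blocker on the tumour result alone.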